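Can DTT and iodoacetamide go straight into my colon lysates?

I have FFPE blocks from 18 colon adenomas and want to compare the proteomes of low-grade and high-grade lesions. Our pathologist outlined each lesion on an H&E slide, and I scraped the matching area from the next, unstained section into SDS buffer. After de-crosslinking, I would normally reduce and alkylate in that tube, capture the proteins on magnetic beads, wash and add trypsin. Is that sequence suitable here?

Best answer: Yes, keep that sequence. The order matters when the tissue in the tube was itself stained with H&E. Reducing and alkylating in such a lysate can cost up to 80% of the peptides, probably because of eosin, so those samples need the SP3 bead washes first.

Your H&E slide served only as a map. The material you scraped was unstained, so it brought no eosin into the buffer. Add DTT and then iodoacetamide to the lysate, bind the proteins, wash and digest as you normally do.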